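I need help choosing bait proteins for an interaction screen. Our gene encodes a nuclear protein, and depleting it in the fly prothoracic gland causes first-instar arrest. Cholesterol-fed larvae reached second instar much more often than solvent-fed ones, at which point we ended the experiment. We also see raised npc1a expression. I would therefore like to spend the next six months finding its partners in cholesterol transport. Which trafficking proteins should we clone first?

Extra molts like these arise whenever added substrate lifts hormone output enough for one transition. That happens with faulty transport, but also when many biosynthetic enzymes are partly depleted. Elevated npc1a also occurs when enzyme expression falls, so your data cannot yet choose the baits.

Repeat the feeding with solvent, cholesterol, 7-dehydrocholesterol and ecdysone, adding 5β-ketodiol and 5β-ketotriol to distinguish a late block from general weakness. Include npc1a knockdown as a transport reference. Stage everything on day 5 at 25°C and keep the cholesterol vials afterward. Provided ecdysone produces plenty of third instars, express each third-instar fraction as (precursor − solvent)/(ecdysone − solvent).

Clone trafficking proteins if cholesterol approaches one and supports complete development. If rescue switches from poor to full at a later compound, focus on the conversion leading to it. If cholesterol leaves undersized second instars and later compounds do successively better, consider shared transcriptional regulators. Compound stability or dose could also produce that slope, so first measure nvd, spok, sro, phm, dib and sad in dissected ring glands.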